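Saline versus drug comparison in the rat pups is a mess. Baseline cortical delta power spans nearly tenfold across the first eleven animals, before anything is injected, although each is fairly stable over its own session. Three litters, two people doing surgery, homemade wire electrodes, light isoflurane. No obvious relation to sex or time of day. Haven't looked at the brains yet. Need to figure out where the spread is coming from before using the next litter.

My best bet is electrode depth, since tenfold in power is only about threefold in amplitude, and a small placement error can do that near the polarity reversal, where delta almost vanishes. In two-week-old somatosensory cortex under urethane, that's around layers IV to V, where adults give large waves. I'll first plot log baseline power by surgeon, litter and age, and overlay the spectra.

- If spectra shift as a whole or split by surgeon, I'll suspect depth, reference position or tip exposure. I'll section the brains, measure impedances, and standardise tips, reference and a depth stop. The reversal may differ at our age and under isoflurane, so I'll map it and aim well clear.
- If power tracks age or weight, I'll narrow to one postnatal day, since delta grows steeply in pups.
- If low-power traces have long silences, I'll match isoflurane level, settling time and body temperature.

The existing animals are probably usable as change from their own baselines. For the next litter, I'll balance treatments within litter and surgeon.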